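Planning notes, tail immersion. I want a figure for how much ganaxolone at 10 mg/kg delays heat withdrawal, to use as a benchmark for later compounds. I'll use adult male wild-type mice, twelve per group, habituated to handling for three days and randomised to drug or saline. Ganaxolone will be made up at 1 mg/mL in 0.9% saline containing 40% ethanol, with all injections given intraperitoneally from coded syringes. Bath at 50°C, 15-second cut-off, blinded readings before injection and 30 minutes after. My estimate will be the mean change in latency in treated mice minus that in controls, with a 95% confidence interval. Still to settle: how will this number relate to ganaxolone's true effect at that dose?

My subtraction removes whatever the groups share, including handling, injection and repeated testing. But the treated mice also receive ethanol, while the controls get only saline, so I need to work out how much. Giving 10 mg/kg from a 1 mg/mL solution takes 10 mL/kg. At 40% by volume, that is 4 mL/kg of ethanol, or about 3.2 g/kg.

That is a heavily intoxicating dose for a mouse, approaching the range where the righting reflex is lost, and it will still be acting at 30 minutes. I'd expect antinociception, motor depression and altered body and tail temperature, along with peritoneal irritation. The resulting delay could rival or exceed ganaxolone's own. Baseline subtraction cannot remove it because the baseline precedes injection, and obvious sedation could also undo my blinding.

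Would a matched ethanol control be enough? Only if the effects simply added. Both substances enhance GABA-A inhibition, so they may interact, and together they could push latencies against the 15-second cut-off, compressing the difference. I would still be measuring ganaxolone in intoxicated mice, which makes a poor benchmark.

I could dissolve it in hydroxypropyl-β-cyclodextrin instead. Might a concentrated cyclodextrin itself alter sensitivity or movement? At usual vehicle doses, any such effect should be small beside this ethanol's, and giving both groups the same vehicle should largely cancel it.

As planned, my number will estimate the effect of ganaxolone plus about 3.2 g/kg ethanol, and will most likely overstate ganaxolone's own effect, perhaps greatly. The confidence interval will not account for that bias, and these two groups offer no way to correct it. I'll reformulate in aqueous cyclodextrin, give controls the identical vehicle and volume, and use that difference as my benchmark.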